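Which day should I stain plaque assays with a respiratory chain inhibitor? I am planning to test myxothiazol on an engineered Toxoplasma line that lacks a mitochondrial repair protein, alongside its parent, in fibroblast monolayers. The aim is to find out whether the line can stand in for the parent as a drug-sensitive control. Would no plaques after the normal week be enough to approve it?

A well without plaques can still hold live parasites, so that would not be enough. In atovaquone, an RH-derived TgMSH1 mutant looks as sensitive as its parent at one week but survives far better when scored on day 12. That later reading also separates them in 33 ng/ml myxothiazol, and your line needs checking for the same behaviour. Keep blank wells in drug, look for healthy vacuoles, and fix both strains around day 12. Divide each treated count by its solvent count, and approve your line only if it does no better than the parent.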